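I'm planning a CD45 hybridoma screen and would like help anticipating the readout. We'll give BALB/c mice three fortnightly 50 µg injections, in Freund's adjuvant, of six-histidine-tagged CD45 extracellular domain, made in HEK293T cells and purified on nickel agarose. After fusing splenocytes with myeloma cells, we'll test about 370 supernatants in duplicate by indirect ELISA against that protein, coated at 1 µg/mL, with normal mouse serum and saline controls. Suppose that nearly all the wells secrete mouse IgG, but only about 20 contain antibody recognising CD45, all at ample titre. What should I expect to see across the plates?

Your ELISA will report any IgG that stays on the coated well, so the question is what else could hold it there. The histidine tag is on both the immunogen and the coating antigen, and anti-tag antibodies would look like hits. However, six histidines make a small, usually weak epitope beside a large ectodomain. Tag binders would have to rival the whole CD45 response to change the picture, and none to a few is more likely.

Nickel agarose also retains some HEK293T or medium proteins, which Freund's adjuvant will help make immunogenic. In a reasonably clean preparation, though, each is only a small fraction of the 1 µg/mL coat, so these should add occasional positives at most.

The remaining materials offer no general way to capture irrelevant IgG. Neither the tag nor CD45 binds antibody Fc, the adjuvant never reaches the plate, and an anti-mouse secondary has nothing to recognise in the antigen. Blocked, washed plastic retains little antibody. Adsorption may hide some CD45 epitopes, but probably won't cost you many hits.

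You should therefore expect about 20 clearly positive supernatants, roughly 5%, scattered across the plates and agreeing between duplicates, perhaps with a few extras. The other 350 or so should sit near background despite containing IgG. Saline should be blank, and suitably diluted normal mouse serum should be low. Retest the hits against an unrelated His-tagged protein prepared the same way, then stain CD45-positive and CD45-negative cells to identify those recognising the native protein.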